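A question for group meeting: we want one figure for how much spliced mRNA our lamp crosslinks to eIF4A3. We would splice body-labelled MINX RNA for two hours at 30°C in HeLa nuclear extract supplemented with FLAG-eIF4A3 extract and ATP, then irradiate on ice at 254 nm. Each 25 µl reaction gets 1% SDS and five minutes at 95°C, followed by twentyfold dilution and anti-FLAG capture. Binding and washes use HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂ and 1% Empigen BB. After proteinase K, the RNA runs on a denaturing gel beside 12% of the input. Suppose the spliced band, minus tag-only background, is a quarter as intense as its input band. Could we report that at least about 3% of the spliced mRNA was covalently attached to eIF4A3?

A quarter of a 12% input is 3%. Both bands are the same body-labelled species, so label content cancels, and incomplete splicing does not matter because the denominator is the spliced band itself.

The claim would fail if much of that RNA had been recovered without a covalent bond. The exon junction complex grips RNA tightly, and a tag-only control would not reveal its survival. If, for illustration, 30% of the mRNA carried tagged complexes, a tenth of them would have to survive to explain the signal. That would be credible in a native pulldown, but hardly after five minutes at 95°C in 1% SDS. Dilution lowers the SDS to 0.05%, yet rebinding would require eIF4A3 to refold and clamp RNA again, with its partners denatured and ATP diluted twentyfold, then hold through washes in 1% Empigen. Magnesium and moderate salt may preserve an existing complex, but they are unlikely to rebuild one. Recovery through another protein would require either similar survival or a second crosslink, which should be much rarer than one. RNA sticking to beads is already subtracted.

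The remaining errors mostly run in the safe direction. Incomplete capture, RNA breakage during handling and crosslinks to endogenous untagged eIF4A3 all reduce the recovered band. At 50% recovery, for example, the true figure would be 6%. These losses prevent an exact estimate but leave a lower bound intact. Nor is the value suspiciously large, since yields at 254 nm typically reach a few percent.

Yes, it can be reported with good confidence that at least about 3% of the spliced mRNA was covalently attached to eIF4A3 under these irradiation conditions. The denaturation supports the word "covalently", and "at least" covers the uncorrected losses.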